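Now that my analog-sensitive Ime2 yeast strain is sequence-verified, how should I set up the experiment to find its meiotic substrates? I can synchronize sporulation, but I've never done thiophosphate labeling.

Label native extracts from synchronized meiotic cells with a bulky ATPγS analog, which won't enter intact yeast, then capture the tagged peptides.

1. Confirm that the strain sporulates normally and that 10 to 20 µM 1-NA-PP1 blocks it.
2. Harvest around premeiotic S phase and the divisions, staging by flow cytometry and DAPI. Pilot with the divisions, when Ime2 activity is high.
3. Cryogrind in HEPES pH 7.5 with 150 mM NaCl and generous protease inhibitors, since sporulating cells are protease-rich and Ime2 is unstable.
4. Incubate 100 µg extract with 10 mM MgCl2, 100 µM analog, 200 µM ATP and 3 mM GTP for 20 minutes at 30°C. Compare N6-benzyl, phenylethyl and furfuryl analogs, including wild-type and inhibitor controls.
5. Stop with 20 mM EDTA, add 2.5 mM p-nitrobenzyl mesylate for an hour, and blot for thiophosphate ester.
6. Once specific bands reproduce, label about 2 mg in triplicate. Skip all alkylation, digest, capture on iodoacetyl beads and elute with Oxone for mass spectrometry.

If endogenous activity is too weak, add purified Ime2-as to the extract. Enrichment of the RPX(S/T) motif is a useful quality check, and your strongest candidates will also lose phosphorylation after brief inhibition in sporulating cells.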